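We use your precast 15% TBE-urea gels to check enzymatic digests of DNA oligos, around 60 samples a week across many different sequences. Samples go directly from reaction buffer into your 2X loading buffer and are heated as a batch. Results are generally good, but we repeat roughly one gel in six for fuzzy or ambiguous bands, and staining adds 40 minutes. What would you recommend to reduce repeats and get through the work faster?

Start by reducing salt and the wait after heating, the likeliest causes of your repeats. Dilute digests two- to fourfold in water before adding 2X buffer, heat at 95 °C for three minutes, and load in small groups straight from the block. Prerun for 15 minutes and flush the wells immediately before loading.

If particular sequences keep failing, suspect folding. With sodium or potassium present, some G-rich oligos refold within minutes of cooling, even in urea, and run fast like digestion products. Desalt those and use a 95% formamide loading buffer, still loading immediately after heating. An undigested control in reaction buffer, handled identically, helps distinguish folding from cleavage. If whole gels blur, check running buffer and gel expiry.

For speed, stain with SYBR Gold at 1:10,000 for 10 to 15 minutes without destaining, checking your shortest product first. For frequently used substrates, fluorescent end labels eliminate staining, though only labeled fragments appear.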